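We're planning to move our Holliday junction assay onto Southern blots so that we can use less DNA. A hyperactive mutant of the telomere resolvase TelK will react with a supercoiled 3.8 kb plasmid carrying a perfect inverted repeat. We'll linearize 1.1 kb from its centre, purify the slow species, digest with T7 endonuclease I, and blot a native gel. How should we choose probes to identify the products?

A selective detector shows only the pieces that you anticipated, and you are anticipating how a symmetric structure will break. An enzyme facing equivalent pairs of strands might sever both, separating parts that you expected to travel together. That explanation is tentative, but the possibility matters for your design.

On the two-cut model, a long-arm probe would seem sufficient, lighting up 3.8 and 5.4 kb. If the arms separate, it will mainly show 2.7 kb, and the 1.1 kb partner will be invisible. You could mistake a cleanly cut junction for damaged DNA.

There is a close precedent. When hyperactive TelA makes junctions at a perfect inverted repeat, T7 endonuclease I releases mostly individual arms, even with 3 units for 10 minutes at 30 °C. Introducing central asymmetry doesn't reliably prevent it. Whether TelK junctions do likewise is something your blot will have to establish.

Make one probe for each arm, avoiding the repeat, and hybridize them to duplicate blots that retain everything from about 1 to 6 kb. Single arms should appear at 2.7 kb with one probe and 1.1 kb with the other. Joined like arms should appear at 5.4 and 2.2 kb, and only the 3.8 kb product should bind both. Load undigested junction and digested unreacted linear plasmid too. If those lack arm-length bands, accept a digest dominated by single arms as consistent with a junction.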